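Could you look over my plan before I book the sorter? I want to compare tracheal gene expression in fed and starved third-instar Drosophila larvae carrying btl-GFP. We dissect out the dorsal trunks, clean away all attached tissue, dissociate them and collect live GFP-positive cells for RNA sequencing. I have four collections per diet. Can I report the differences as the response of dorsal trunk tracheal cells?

A sorted profile comes from every sufficiently bright cell that enters the instrument. With whole embryos, that makes btl a poor tracheal label, because it also lights up midline, amnioserosa, lateral ectoderm and endoderm, a mixture that no midline control can correct.

Your starting material is cleaned dorsal trunks, so other tissues that might express the reporter never reach the tube. Go ahead as planned. Gate on live, single, GFP-positive cells, use the same settings for both diets, and report the differences as those of dorsal trunk tracheal cells.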